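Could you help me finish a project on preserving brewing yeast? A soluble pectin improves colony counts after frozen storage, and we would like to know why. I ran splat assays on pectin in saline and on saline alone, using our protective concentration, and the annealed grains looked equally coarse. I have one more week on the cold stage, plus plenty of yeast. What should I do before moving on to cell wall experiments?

Spend the week repeating the splats with yeast in them. Cells may change how an additive behaves, so pectin that is inactive in saline could still inhibit recrystallization in your stocks.

1. Prepare saline, pectin in saline, washed yeast in saline, and pectin with washed yeast. Keep the protective pectin concentration. Match both suspensions at your storage density, and add lower and higher densities.
2. Drop 6 μL from about 1.5 m onto a slide at −78 °C. Anneal for 20 minutes at −8 °C.
3. Under polarized light, average the ten largest grains per field to get G. Run at least three independent preparations.
4. Compare G(pectin + yeast)/G(yeast) with G(pectin)/G(saline).

The yeast-only sample matters because it accounts for cells physically obstructing the ice. A first ratio clearly below both one and the second indicates cell-dependent inhibition, which may contribute to survival. If pectin is also inactive at your storage density, you have much better grounds for moving on. Evidence for this effect is limited to one polymer with red cells, so yeast may behave differently.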